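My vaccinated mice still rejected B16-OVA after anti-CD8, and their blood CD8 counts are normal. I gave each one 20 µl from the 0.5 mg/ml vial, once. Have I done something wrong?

Most likely you just underdosed. Your 20 µl of 0.5 mg/ml is 10 µg per mouse, whereas the usual depleting dose is 100 to 250 µg, given repeatedly. With normal blood counts, this experiment can't tell you whether rejection needs CD8 cells.

Check the vial too, because 0.5 mg/ml is typical of a staining reagent, which may contain azide and may not be tested for endotoxin. Rather than injecting more, order an unconjugated, azide-free, low-endotoxin antibody such as clone 2.43, with rat IgG2b (LTF-2) as the control.

Give 200 µg i.p. in 200 µl sterile PBS three days and one day before challenge, then twice weekly. Starting after vaccination is complete tests whether CD8 cells do the rejecting without disturbing priming. Budget about 2 mg per mouse for a month.

Try this on two or three mice first, ideally vaccinated ones, and bleed a day after the second dose. You want at least a 95% drop in CD8 T cells. Stain for CD3, CD4 and CD8β, because bound 2.43 can mask CD8α and mimic depletion, and check that the missing cells haven't reappeared in the CD3-positive, double-negative gate. If they persist, check the clone, storage and injection technique, then try a fresh lot or YTS169.4.

For the repeat, use eight to ten mice each in unvaccinated, vaccinated plus isotype, and vaccinated plus anti-CD8 groups, with blood checks at challenge and weekly afterward. Use fresh mice, since rejecting a tumor has boosted the current ones. If protection survives confirmed depletion while the unvaccinated mice grow tumors, test CD4 cells with GK1.5 and NK cells with PK136 next.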